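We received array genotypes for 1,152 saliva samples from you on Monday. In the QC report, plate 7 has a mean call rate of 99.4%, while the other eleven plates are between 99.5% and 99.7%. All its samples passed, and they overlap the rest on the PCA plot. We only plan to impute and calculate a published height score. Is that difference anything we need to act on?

No, you can keep plate 7 and analyse it with the others. A mean call rate of 99.4% is very good for saliva DNA and comfortably above the usual per-sample cutoff of 97 to 98%. Gaps of 0.1 to 0.3 percentage points are ordinary variation between plates, and with every sample passing and no separation on the PCA, there is no reason to rerun or adjust anything.

You can go ahead with the usual preparation, treating all twelve plates as one dataset:

1. Remove variants with a call rate below 98%, a minor allele frequency below 1% or a Hardy-Weinberg p-value below 0.000001, testing the last within ancestry groups.

2. Check that the genome build, strand and alleles match your reference panel, then impute all the samples together.

3. Keep variants with an imputation R² of at least 0.3 and calculate the score from dosages, confirming that the effect alleles match and that most of the published variants are present. If the score is in the PGS Catalog, the harmonised file for your imputed build will save you converting positions.

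If you have measured heights, regressing them on the score with age, sex and ancestry PCs makes a handy final check. Expect weaker prediction in participants whose ancestry differs from that of the original study.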